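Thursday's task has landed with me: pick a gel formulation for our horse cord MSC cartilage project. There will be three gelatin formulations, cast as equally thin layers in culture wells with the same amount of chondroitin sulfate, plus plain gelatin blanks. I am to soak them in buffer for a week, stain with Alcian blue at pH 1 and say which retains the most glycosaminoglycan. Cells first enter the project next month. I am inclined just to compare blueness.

When would that mislead me? It does with induced equine cord MSC monolayers, where blue inside cells and blue outside them look alike overall, although the sources build very different amounts of cartilage in 3D. My wells will contain no cells, and I am making no prediction about a cell's capacity. Retained chondroitin sulfate is both what the dye binds and what I have been asked to measure. I will stain the gels together, read their intensity, subtract the matching blanks and recommend the formulation with the strongest signal.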